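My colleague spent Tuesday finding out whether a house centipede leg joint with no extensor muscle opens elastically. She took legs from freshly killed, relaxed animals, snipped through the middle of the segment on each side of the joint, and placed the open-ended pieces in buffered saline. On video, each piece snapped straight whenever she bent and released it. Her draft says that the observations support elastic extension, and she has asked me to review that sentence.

The sentence can stand. Recoil can mislead when a detached leg retains hemolymph behind a narrow basal segment, because bending then pressurizes the fluid and the fluid straightens the leg. Her pieces, however, were single joints with both neighboring segments cut open. Any fluid displaced by bending escapes into the bath, so it cannot hold the pressure needed to drive the return. Elasticity is the appropriate reading of the fast extension she filmed. She should report it as drafted and describe the positions of the cuts in her methods.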